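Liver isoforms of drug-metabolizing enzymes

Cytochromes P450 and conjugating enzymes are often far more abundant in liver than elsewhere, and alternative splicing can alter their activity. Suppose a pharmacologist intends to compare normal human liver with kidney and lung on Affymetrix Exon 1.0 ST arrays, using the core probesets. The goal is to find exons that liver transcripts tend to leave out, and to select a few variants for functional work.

Genes chosen for high liver expression are especially exposed to a processing artifact. When IterPLIER gene estimates are combined with PLIER exon estimates, each logged after adding 16, about 90% of significant exons in up-regulated genes are classed as skipped. The pharmacologist would get just the shortened enzymes she hoped for, many of them spurious. Restricting the analysis to well-expressed genes and exons leaves the bias in place.

She should instead generate both sets of estimates with RMA and work directly from its log2 values. Each exon's splicing index is then its liver-versus-other change less the corresponding gene change.

The diagnostic belongs on the whole array, before narrowing to enzymes, because it needs genes moving both ways. The warning sign is a correlation between index and gene change of about -0.4 or stronger, with skipping dominating in liver-high genes and inclusion in liver-low genes. RMA should bring the correlation to within about 0.1 of zero and even out the counts.

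An unskewed list can still contain false events, so she should clone only those variants that RT-PCR confirms in liver RNA.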